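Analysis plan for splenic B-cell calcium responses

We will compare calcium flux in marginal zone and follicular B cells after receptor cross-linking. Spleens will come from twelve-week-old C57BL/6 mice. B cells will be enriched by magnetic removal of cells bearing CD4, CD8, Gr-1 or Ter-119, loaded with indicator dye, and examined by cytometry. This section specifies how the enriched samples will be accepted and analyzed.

The donors are mice, whose marginal zone B cells are CD4-negative. Anti-CD4 becomes a concern with rat spleen, where most marginal zone B cells carry CD4, nearly half at T-cell levels, and depletion is expected to remove many while sparing follicular cells. That cause is absent here, so the cocktail will be used as written.

We will accept samples after routine viability and purity checks, distinguish the subsets by CD21 and CD23, and compare their baseline-normalized calcium peaks, paired within each animal.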